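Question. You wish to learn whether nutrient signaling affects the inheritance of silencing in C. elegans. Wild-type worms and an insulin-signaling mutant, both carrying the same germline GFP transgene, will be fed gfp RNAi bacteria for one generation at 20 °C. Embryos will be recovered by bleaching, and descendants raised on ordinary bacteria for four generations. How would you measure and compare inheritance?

Model answer. Carryover of RNAi bacteria is not a serious concern, since bleaching destroys them.

The difficulty is that the genotypes already differ when silencing is induced. What descendants retain depends partly on what their ancestors established, so altered induction can imitate altered transmission. A mutant responding weakly to RNAi would seem forgetful, and one responding strongly would seem unusually retentive.

Neither direction can be assumed. In fission yeast, git3Δ and low glucose reduce the anti-silencing factor Epe1 and promote boundary spreading, yet unexpectedly weaken a tethered Clr4 reporter's silencing before release, unlike epe1Δ. That effect is unexplained, and justifies a check in worms without implying a shared mechanism.

I would therefore quantify fluorescence in individual RNAi-fed parents, alongside untreated animals of each genotype and worms lacking GFP. The last group would fix the off threshold, at its 99th percentile. If the parental distributions matched, I would divide each generation's off fraction by the parental one. If they differed, I would report altered initial silencing and leave inheritance unresolved, because rescaling the counts cannot give the two lineages the same starting state.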